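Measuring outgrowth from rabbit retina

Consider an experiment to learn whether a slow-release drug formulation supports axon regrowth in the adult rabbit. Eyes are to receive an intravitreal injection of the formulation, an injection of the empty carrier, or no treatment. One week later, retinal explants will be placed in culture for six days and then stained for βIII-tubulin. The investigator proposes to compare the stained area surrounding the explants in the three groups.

Area measures axon growth only if the label is essentially axonal. In adult rat retina grown serum-free on laminin, this assumption fails after pressure-induced ischemia and injection. More glia emerge, and dozens per explant express βIII-tubulin, compared with a handful from untouched eyes. The resulting bias is of unknown size. The effect has not been established in rabbits, but puncture and injection are possible triggers, so injected eyes should be checked even without ischemia.

1. Stain explants from several retinas in each group for βIII-tubulin, GFAP and nuclei. Prepare single-stain controls to reveal bleed-through.

2. Measure the total tubulin-positive area outside each explant.

3. Identify the possibly glial signal. This includes double-positive cells, tubulin-positive cell bodies, and overlaps that cannot be resolved.

4. Measure area again without that signal, preserving any axon that can be traced across glia. Axons frequently follow glial processes, so wholesale removal of GFAP-positive pixels discards true growth.

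5. Calculate the group differences from both sets of measurements.

Area is acceptable when the possibly glial signal is negligible in all three groups and removing it leaves the differences unchanged. A failed check indicates possible contamination by glia. It does not show whether the drug, the carrier or the needle caused it.

The alternative is a fiber count, which is used in practice without having been formally compared with area. An observer blind to treatment draws a line 200 µm from the explant edge and counts the tubulin-positive, GFAP-negative fibers that pass it around the whole circumference. Fibers accompanying glia are traced individually. Glial outgrowth and the number of double-positive cells are reported as separate results.

The investigator should therefore co-stain from the first experiment, keep area if both conditions are met, and otherwise assess the formulation by counting axons.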